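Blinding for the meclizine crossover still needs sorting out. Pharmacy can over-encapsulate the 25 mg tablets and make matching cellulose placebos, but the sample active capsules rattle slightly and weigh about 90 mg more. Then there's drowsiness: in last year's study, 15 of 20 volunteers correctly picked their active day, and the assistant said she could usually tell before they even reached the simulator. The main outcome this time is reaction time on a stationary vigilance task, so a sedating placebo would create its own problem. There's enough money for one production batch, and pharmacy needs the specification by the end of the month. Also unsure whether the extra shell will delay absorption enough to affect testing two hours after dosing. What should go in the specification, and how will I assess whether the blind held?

Specify identical opaque gelatin capsules, with the intact tablet backfilled with microcrystalline cellulose to stop the rattle and placebos filled to the same mean weight, with overlapping ranges. Include coded packaging, balanced treatment order held by pharmacy, and about 20% spares. Have colleagues shake and compare a few hand-filled samples before committing the batch.

The shell usually adds only minutes, so I'd keep testing at two hours. Request disintegration testing on those samples, ideally with dissolution against bare tablets. Meclizine levels peak at around three hours, so test later if you want the maximum effect.

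Keep the placebo inert, and accept that drowsiness will unblind some people. Automate the task instructions and scoring, have someone other than the tester handle dosing and side effects, and lock the analysis before breaking the code.

In each session, have participant and tester independently record their guess, confidence and reason, just before and after testing. Report the counts and Bang's blinding index with confidence intervals, by treatment and period, since second visits allow comparison. Correct guesses citing the capsule indicate a matching failure, while those citing sleepiness reflect the drug. Collect Karolinska sleepiness ratings too, but don't adjust the primary analysis for them, because that would remove part of the effect you're measuring.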